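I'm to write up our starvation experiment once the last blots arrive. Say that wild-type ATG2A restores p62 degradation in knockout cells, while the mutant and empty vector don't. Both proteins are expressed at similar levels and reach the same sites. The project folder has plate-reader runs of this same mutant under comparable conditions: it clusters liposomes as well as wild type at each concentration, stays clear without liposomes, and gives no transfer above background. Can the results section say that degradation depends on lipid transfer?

First I need to be clear about what would stop me from saying so. ATG2A tethers membranes as well as transferring lipids, and experience at the bench is that published transfer mutants should be expected to tether badly in vitro. If ours had lost both activities, or nobody had looked, I couldn't assign failed rescue to either one.

But the folder answers that. Liposome clustering is tethering, and it matches wild type. The runs used the very mutant that is in our cells, under comparable conditions, so I have no reason to repeat them. I can write this up in the usual way.

1. I'll quantify p62 against the loading control for empty vector, wild type and mutant, and plot the independent replicates. Wild type shows that the knockout defect can be rescued, and empty vector shows what no rescue looks like.

2. I'll put the expression blot and localisation images beside that plot, so readers can see that the mutant is present in the right amount and the right place.

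3. I'll include the existing clustering curves, with the liposome-free control showing that protein aggregation doesn't account for the signal.

4. I'll show the transfer curves next to them, with wild type and background on the same axes. Since the mutant brings liposomes together normally, poor tethering doesn't explain its missing transfer signal.

5. I'll describe the results in that order, moving from the cellular phenotype to the activity that the mutant lacks.

Assuming that the final blots come out as described, the paragraph will close with this sentence: "The mutant tethered membranes normally but lacked lipid transfer and failed to restore p62 degradation despite normal expression and localisation, supporting a requirement for ATG2A-mediated lipid transfer."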